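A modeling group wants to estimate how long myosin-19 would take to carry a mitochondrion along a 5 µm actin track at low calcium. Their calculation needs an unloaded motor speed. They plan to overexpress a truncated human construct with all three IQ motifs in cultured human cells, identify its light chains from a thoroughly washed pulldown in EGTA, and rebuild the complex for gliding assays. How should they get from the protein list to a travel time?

Time is distance divided by speed, and speed depends on the light chains the motor carries. A pulldown, however, reports only what was bound in the cell and then survived washing. A necessary chain could fail either condition.

For this construct, heavy washing in EGTA gives enrichment of RLC12B but not calmodulin, probably because loosely held calmodulin rinses off. The purified motor nevertheless needs calmodulin for full speed in EGTA. Supplying only RLC12B gives smooth gliding at roughly a third of that speed, which would make the calculated journey about three times too long.

It follows that the list needs a second source. Run pulldowns in 1 mM calcium and in 1 mM EGTA, each against an IQ-free construct, and accept candidates from either. Calcium reveals calmodulin while retaining RLC12B.

Next, the assay must supply calmodulin, because coexpressing both chains and purifying with calmodulin is insufficient. Extra RLC12B slows the supplemented motor, as does calcium. So measure gliding in EGTA with 4 µM calmodulin as the only added chain, and divide 5 µm by that speed.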